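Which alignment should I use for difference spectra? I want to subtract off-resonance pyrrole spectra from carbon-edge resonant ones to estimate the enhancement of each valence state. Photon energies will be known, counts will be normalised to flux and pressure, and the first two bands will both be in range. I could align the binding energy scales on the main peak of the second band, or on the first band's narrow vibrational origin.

Alignment assumes that the point you pick represents the same thing in both traces. If the effect being studied redistributes signal around that point, matching by appearance introduces an offset, and subtraction turns the offset into structure.

In your resonant trace, the molecule starts to distort before the core hole decays, so the ion's vibrational levels are populated differently. The first origin stays at its usual binding energy, but a higher level may now look like the start of the band. Aligning on that pulls the resonant spectrum towards low binding energy. Your difference would show excess intensity on the low binding energy sides of bands, which you might assign to the wrong states.

Start with the second band, because a preserved envelope matters more here than a narrow line. Its advantage rests on limited, qualitative evidence, so confirm that it really is the least changed. At each photon energy, lay both bands over their calibrated direct counterparts at the same resolution, allowing them to slide and scale. Place the steadier band's peak at the binding energy of that very peak in the direct trace, without substituting an adiabatic value. Apply this offset to the entire resonant spectrum before subtracting.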